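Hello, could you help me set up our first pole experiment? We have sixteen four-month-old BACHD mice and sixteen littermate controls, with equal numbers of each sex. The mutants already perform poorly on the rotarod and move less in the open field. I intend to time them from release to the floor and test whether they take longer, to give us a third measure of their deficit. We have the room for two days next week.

Make your test two-sided, because your mutants may well reach the floor first. Neither inactivity nor rotarod failure reliably predicts slow descent. BACHD mice can be faster throughout 2 to 12 months, as can young N171-82Q mice, although other models and ages show slowing. Not every lab sees this, so try your pole with a few separate animals beforehand.

1. Use a rough rod 15 mm wide and 80 cm long, starting each mouse head-up. Train on day one. On day two, film five trials at least 30 minutes apart.
2. Most importantly, record every slide and fall, since a mouse that loses control can post an excellent time. Score starting latency, turning time and total time separately.
3. Average the four shortest trials, then repeat the analysis on controlled descents only, because the shortest may be slides. List exclusions by genotype.
4. Check whether the difference persists among mutants within two standard deviations of the controls' mean weight.

If the mutants are quicker and make more errors, report both together as consistent with their rotarod deficit.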